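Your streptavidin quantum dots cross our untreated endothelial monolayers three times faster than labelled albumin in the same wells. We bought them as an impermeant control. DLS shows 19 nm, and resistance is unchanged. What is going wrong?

Probably nothing is wrong with your monolayer: the dots are most likely crossing through the cells. Size predicts permeability only among tracers sharing a route. A 19 nm particle diffuses nearly three times more slowly than albumin, so ordinary junctional leak cannot explain this, and unchanged resistance argues against damage. I'd consider the causes in this order:

1. Streptavidin dots appear to cross the cell bodies of cultured endothelium, which offer far more area than the junctions, so they can outpace albumin without altering resistance. Their coating may be responsible, but that is unproven. Try 1% BSA to reduce nonspecific binding, though it is unlikely to stop the crossing, and compare plain PEG-coated dots of similar size.

2. The two signals may not be comparable. Dots are very bright, and bleed-through, background or albumin loss to plastic can distort the ratio. Run single and mixed standards in receiver medium, express flux relative to each donor concentration, and check total recovery.

3. A small fluorescent contaminant may be crossing. DLS is dominated by larger particles and would miss it. Spin receiver medium through a 100 kDa filter, which should retain intact dots. If the filtrate fluoresces above a medium blank in the dot channel, clean the stock by size exclusion or replace it.

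The quickest way to separate these is to run both tracers across coated cell-free inserts and monolayers, at 37 °C and 4 °C, then filter the receiver samples. If dots still beat albumin without cells, the problem lies in the measurement or reagent. If intact dots win only across warm cells, active transport is likely. Cooling also slows diffusion and affects junctions, so compare the dot-to-albumin ratio and confirm intracellular dots by confocal microscopy.

Stop using them as your impermeant control. Purified 2,000 kDa fluorescent dextran is a practical replacement, although you should expect low flux rather than zero.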